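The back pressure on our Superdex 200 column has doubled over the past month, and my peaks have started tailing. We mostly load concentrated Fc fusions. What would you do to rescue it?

Aggregated protein has most likely fouled the top filter and upper bed, so I'd clean it with sodium hydroxide. First run the system with the column bypassed. If the pressure stays high, change the inline filter and check the tubing.

Wash with one column volume of water, one of 0.5 M NaOH, then two of water and at least two of buffer, until the pH returns to normal. Use about a quarter of your usual flow, stay below the pressure limit, and reverse the direction if your model allows it, so debris leaves by the shortest route.

If the pressure remains high, replace the top filter, then try 30% isopropanol slowly for hydrophobic deposits or the manual's pepsin treatment for stubborn protein. Look for a gap above the bed too, and lower the adapter to close it, since that also causes tailing.

Check recovery with a small acetone injection, comparing plate count and asymmetry with the specification. If the bed is cracked or the peak still tails, repack or replace the column. If only your protein tails, suspect the sample and try 300 mM NaCl.

To prevent a repeat, spin samples at 15,000 g or more for ten minutes after concentrating, and clean every 10 to 20 runs. Neutralising Protein A eluates immediately also reduces Fc fusion aggregation.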